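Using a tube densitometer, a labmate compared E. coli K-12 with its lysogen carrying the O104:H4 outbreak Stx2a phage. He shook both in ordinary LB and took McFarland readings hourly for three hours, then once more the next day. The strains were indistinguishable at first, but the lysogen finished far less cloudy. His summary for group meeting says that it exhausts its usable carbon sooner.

Cloudiness reflects lysis as well as growth. This lysogen can match its parent, then clear early in stationary phase to roughly 10-30% of the parent's final density, apparently through unprompted prophage induction. His schedule skipped that interval.

Before blaming carbon, he should record all 24 hours and calculate 1 − final/peak. In each medium, he should compare phage-to-chromosome qPCR ratios between exponential starter and final whole culture. Clearing with a steep ratio increase supports induction.

The evidence is narrow, so his tubes need this check. Other phages differ, and uninduced 933W lysogens can release none detectable.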